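Plating heart fibroblasts sparsely is supposed to make single cells easy to outline for calcium imaging. It does, but days at low density also blunt their response to the hormone angiotensin, for reasons still unknown. When the signal disappoints, the first thing to examine is how they were seeded.

A heat shock is supposed to produce large stress granules in the core of a worm's gonad. Warm rearing nearly abolishes them, possibly by acclimating the animal, so you check the rearing incubator before applying more heat. In each case the assay is performed correctly, on material already changed by how it was kept.

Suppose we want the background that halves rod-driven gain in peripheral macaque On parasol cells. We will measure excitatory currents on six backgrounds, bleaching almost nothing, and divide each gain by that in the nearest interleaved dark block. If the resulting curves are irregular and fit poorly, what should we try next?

Before adding trials, ask how the material was kept ahead of each measurement. Our divisors follow different illumination, just as those cells and worms came from different densities and temperatures. Averaging will not remove a systematic aftereffect.

Those examples lost responsiveness, but here retinal physiology points the other way. Darkness brings a nonlinear suppression of weak responses, and previous light apparently reduces it. Later divisors can be inflated, dragging their points down and distorting the fitted halving level. Nor can we simply wait a few minutes, because recovery is not well characterized.

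The next move is to stop correcting drift with a dark gain that depends on light history. Record darkness only at the start, before any background. Then monitor fixed flashes near 0.05 isomerizations per rod per second, at once and between test backgrounds, omitting stretches with sustained shifts. Finally, fit G = Gmax/(1 + I/I0), where I is the background and I0 the halving level, leaving Gmax free because even the initial dark gain falls slightly below the maximum.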